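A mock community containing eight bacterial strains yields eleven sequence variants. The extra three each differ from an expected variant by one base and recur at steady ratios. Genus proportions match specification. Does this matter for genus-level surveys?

No, this is a good result, and you can go ahead with genus-level surveys.

The extra three are almost certainly real differences between copies of the 16S gene within your strains. Most bacteria carry several copies, which need not be identical, and denoising methods resolve single base differences. Steady ratios are what you would expect, because each variant occupies a fixed share of the copies in its genome. One differing copy among seven, for example, gives a ratio of about one to six.

When you collapse to genus, those reads are added together, which is why your proportions match. Just check that each extra variant receives the same genus assignment as its partner. There is no need to tighten filtering to force the count down to eight, as that could remove real, rare organisms from your samples.

For confirmation, compare the three with all the 16S copies in the supplier's genomes. An exact match effectively settles it, although a missing match can simply mean that the assembly collapsed the repeats.

It would matter if you reported variant counts as species richness, which they would overstate. Otherwise, record all eleven and their ratios as the expected result for this control, and use them to spot changes in later runs.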